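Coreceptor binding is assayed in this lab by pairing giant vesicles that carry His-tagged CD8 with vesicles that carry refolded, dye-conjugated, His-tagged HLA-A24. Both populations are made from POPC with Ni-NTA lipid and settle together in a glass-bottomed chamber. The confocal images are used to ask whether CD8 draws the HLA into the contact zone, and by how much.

1. Prepare a chamber of each protein alone at the assay loading. Class I complexes of this kind can cause adhesion and concentrate at contacts by themselves, which is easily mistaken for weak coreceptor binding. This step matters most.
2. Add a CD58-only chamber and a chamber mixing CD2 and CD58 vesicles. The first should show that tag and dye do not automatically cause sticking, and the second that real binding is detectable.
3. Compute R = I(contact) / [I(free A) + I(free B)] using means corrected for background. Summing the denominator accounts for two overlapping membranes, so no enrichment reads as 1.
4. Confirm that a lipid dye reads about 1, because extra membrane also brightens contacts.
5. Give the two populations distinct colors and tabulate HLA–CD8 pairs apart from HLA–HLA pairs. A pooled average can exaggerate the contribution of CD8.
6. Report both beside the HLA-only baseline, averaged over three or more preparations. Measure that baseline for each new batch, since the effect rests on one laboratory's observations and might depend on refolding, labeling or aggregation.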